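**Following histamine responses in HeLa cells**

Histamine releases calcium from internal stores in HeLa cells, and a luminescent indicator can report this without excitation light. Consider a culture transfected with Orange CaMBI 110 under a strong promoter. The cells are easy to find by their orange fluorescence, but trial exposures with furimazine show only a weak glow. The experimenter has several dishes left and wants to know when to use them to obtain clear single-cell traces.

Look at how the fluorescence is distributed before granting more expression time. Overexpressed Orange CaMBI 110 forms puncta, and cells containing them fluoresce but barely luminesce and fail to report stimulation. Longer incubation can therefore reduce the number of usable cells.

High magnification separates two cases. Faint, evenly filled cells may benefit from another day. Speckled cells call for a fresh culture, imaged sooner or transfected with less DNA. Inspect daily, and record as soon as fluorescence is diffuse and a spare dish brightens with histamine. To gain signal, use a high-aperture objective, remove the emission filter and bin pixels. Reject punctate cells by appearance before viewing their traces, and state the fraction rejected, because including them lowers the apparent histamine response.

The useful period can end abruptly. In cultured neurons given a high AAV dose, day 4 is the target and day 5 may be too late. That guidance is only qualitative and sets no date for transfected HeLa cells. Begin counting puncta the day after transfection to locate their window.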